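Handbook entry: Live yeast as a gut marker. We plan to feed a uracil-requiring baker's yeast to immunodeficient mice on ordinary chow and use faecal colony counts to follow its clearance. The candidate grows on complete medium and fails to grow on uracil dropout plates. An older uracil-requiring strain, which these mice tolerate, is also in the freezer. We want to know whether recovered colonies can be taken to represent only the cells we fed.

The dropout plate contains no uracil, whereas a gut receives pyrimidines from food, microbes and shed cells. The plate therefore screens for revertants but says nothing about growth on small amounts of nutrient. Establish how much uracil the candidate needs relative to the older strain.

1. Grow both strains in parallel. Sharing a requirement does not mean sharing a threshold, so the older strain's record is useful only after a direct comparison.
2. Wash each twice in uracil-free medium, because carryover distorts the lowest concentrations.
3. Seed equal, low numbers into duplicate cultures with zero uracil and twofold steps from 0.25 to 512 µM. This is a starting range, so extend it if either end of the response is missed.
4. Count cells after a fixed interval that allows several divisions with full supplement. Perform three independent experiments, since slight growth is easily mistaken for noise.
5. Plot counts against concentration, marking the first rise above the zero control and the plateau. Give most weight to the first rise, because even three doublings multiply a marker eightfold.
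6. If growth begins at low micromolar levels, or well below the older strain's threshold, assume that the candidate can divide in mice. Choose the more stringent strain when the measurement requires no division.
7. Pilot the intended dose, diet and mouse genotype for at least four weeks, with wild-type controls and humane endpoints. Sample throughout, since early counts can miss later expansion. Watch health and inflammation even when counts are low.
8. Calculate net doublings as log2(total recovered/number fed). A positive value indicates growth, but a negative one cannot exclude it, because cells also die or escape collection.
9. Plate recovered yeast with and without uracil. Expansion with continued dependence points to nutrient rescue, while growth without uracil suggests reversion or contamination.

There is no validated safe threshold, and values from other organisms do not transfer to yeast.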